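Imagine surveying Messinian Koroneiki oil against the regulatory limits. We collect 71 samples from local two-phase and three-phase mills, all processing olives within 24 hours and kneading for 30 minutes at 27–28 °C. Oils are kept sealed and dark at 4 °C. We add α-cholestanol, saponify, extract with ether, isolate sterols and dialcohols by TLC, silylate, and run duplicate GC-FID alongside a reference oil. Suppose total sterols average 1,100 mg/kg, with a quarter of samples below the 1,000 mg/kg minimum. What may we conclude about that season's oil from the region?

The question is whether sterols could go missing between the fruit and the chromatogram. At the mill, some remain in the pomace, as they do for any virgin oil. Three-phase decanters add more water, which might seem a further exit, but sterols and triterpene dialcohols overwhelmingly favour oil. Removing even 10% into a similar volume of water would require an oil-to-water partition ratio near ten, and theirs is orders of magnitude higher. The water strips polar phenols, with little effect on sterols. In any case, the limit applies to the oil the mills actually produce.

In sealed, dark bottles at 4 °C, sterol oxidation should be negligible. The oil will partly solidify, but ordinary thawing and mixing before weighing recombines anything that separated.

The other plausible loss is in the work-up. Saponification releases esterified sterols, so both free and esterified forms are counted. Your α-cholestanol goes in beforehand and follows them through extraction, TLC and silylation, cancelling shared losses. Incomplete hydrolysis or a narrowly scraped band could escape that correction, but a shortfall of roughly 10%, enough to explain most of the low samples, should show in your reference oil. Steryl glucosides are left out, but the limit is defined by this same kind of method, so their omission doesn't bias the comparison.

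You may conclude that the season's Messinian Koroneiki oil, as represented by these mills, really is low in total sterols. It averages only 10% above the minimum, and about 18 of 71 samples fall below it, although those within analytical uncertainty of 1,000 mg/kg are individually borderline. Authentic, carefully made oil from the region can therefore fail this purity criterion without being adulterated. One season cannot separate cultivar from ripeness, site or weather, so a case for changing the limit would need further harvests.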